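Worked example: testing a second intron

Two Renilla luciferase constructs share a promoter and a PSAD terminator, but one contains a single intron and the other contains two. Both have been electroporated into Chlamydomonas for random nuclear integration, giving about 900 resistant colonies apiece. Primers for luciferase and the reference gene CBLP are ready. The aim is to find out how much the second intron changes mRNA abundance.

It is tempting to harvest all 900 colonies together. Resistance, however, does not ensure expression. From under 5% to about 80% of colonies express, and pools often consist mainly of those that do not. A working model for pool signal is f × m + b, where f is the expressing fraction, m its mean level and b background. With small f, background can flatten an RT-qPCR comparison even though the luciferase assay shows a clear difference. Screening therefore precedes extraction.

1. Pick 160 colonies at random per construct into 96-well plates containing 200 µL TAP per well. Grow them for three days alongside the untransformed parent.
2. Read luminescence, subtract the parental value and divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm). Record the fraction above background.
3. If few express, keep each construct's top five. Five positives require about 5/f colonies on average, or 250 when f is 0.02. Enlarge both screens equally if either falls short. If most clones of both express, enrichment may be unnecessary.
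4. Expand the chosen clones individually and assay them again, since expression can fade quickly.
5. Combine equal cell numbers and prepare DNase-treated RNA. Obtain biological replicates from independent transformations, or extract clones individually to see their spread.
6. Calculate ΔCq = Cq(luciferase) − Cq(CBLP), then ΔΔCq = ΔCq(two introns) − ΔCq(one intron). The fold change is 2^(−ΔΔCq).
7. Scrape together each construct's remaining colonies, grow them overnight and measure luciferase.

Present the fold change, the fraction expressing and the unselected activity as separate results. After enrichment, the fold change applies to top expressers and overlooks clones making RNA without active protein.

The evidence behind this approach is slim and results differ between laboratories, so 160 and five are starting values. Confirm that amplification comes well before parental and no-reverse-transcriptase controls and that mRNA tracks activity in the same cultures.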